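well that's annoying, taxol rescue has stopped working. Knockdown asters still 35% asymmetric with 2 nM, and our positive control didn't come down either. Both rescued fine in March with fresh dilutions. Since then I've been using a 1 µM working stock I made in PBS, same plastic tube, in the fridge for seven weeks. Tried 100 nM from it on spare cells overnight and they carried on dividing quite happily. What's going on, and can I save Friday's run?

Your working stock has almost certainly lost its taxol, and Friday should be fine with a fresh dilution. An overnight dose of 100 nM should leave a dish full of rounded, arrested cells, so yours are getting very little drug. Taxol is barely soluble in PBS, sticks to plastic and slowly degrades in water, and seven weeks gives plenty of time for losses. That also explains the positive control failing.

Bin the tube and go back to the DMSO stock, or dissolve fresh powder at 10 mM in dry DMSO. Dilute in DMSO to 2 µM and freeze single-use aliquots at −20 °C. On the day, add it 1:1000 to warm complete medium, mix well and use it straight away. That gives you 2 nM, with 0.1% DMSO to match in the vehicle controls. Keep it in every medium change, including the Eg5 inhibitor step.

Tonight, put spare cells in DMSO alone, 100 nM from the old tube before it goes, and 100 nM freshly diluted. If the fresh drug gives obvious mitotic arrest by morning, go ahead. If it doesn't, suspect the parent stock and borrow a working aliquot or open a new vial. Only if that also fails would I worry about the cells and thaw an earlier passage.

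On Friday, run 1, 2 and 4 nM if you have spare coverslips, since small dilution errors matter at these doses, and score the positive control first. If your protocol includes a taxol pretreatment that has already started with the old stock, restart it with fresh drug and move fixation back if necessary. If you can't get working taxol in time, you can still collect knockdown versus control and repeat the full comparison later.

Flag every run that used the PBS stock, including early ones that seemed to work, because the real dose is unknown. Those failed rescues don't count against your March result.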